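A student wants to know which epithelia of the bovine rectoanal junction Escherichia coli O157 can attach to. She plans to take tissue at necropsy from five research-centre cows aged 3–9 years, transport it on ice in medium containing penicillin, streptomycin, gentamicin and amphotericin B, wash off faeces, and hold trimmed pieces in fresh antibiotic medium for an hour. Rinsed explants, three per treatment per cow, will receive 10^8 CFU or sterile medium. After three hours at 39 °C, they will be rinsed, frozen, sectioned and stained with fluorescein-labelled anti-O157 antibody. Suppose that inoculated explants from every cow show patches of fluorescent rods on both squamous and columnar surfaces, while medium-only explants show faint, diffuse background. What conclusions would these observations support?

If this experiment misled her despite clean controls, where would it have happened? I first wonder about O157 already in the cows, or transferred during handling. But the medium-only explants share the same animals and processing, and they show no rods. Resident bacteria would have to land only on inoculated pieces in all five cows, which is implausible.

What those controls cannot show is whether added bacteria are attached or merely left behind. With 10^8 CFU, some could lodge in mucus, folds or cut edges. To overturn the result, though, trapping would have to explain essentially all the patches on one epithelium, after rinsing and the staining washes, in every cow. That seems unlikely for rods lying against intact surfaces, which she can check in the same sections.

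I also consider antibiotic carryover, since the antibody stains dead bacteria too. Rinsing should dilute the drugs considerably, and any remainder would more probably reduce attachment than create it. That would chiefly complicate a negative result.

I would conclude that this O157 strain can attach to both the squamous and the columnar epithelium of the adult bovine rectoanal junction within three hours in explant culture, consistently across these five cows. The faint, diffuse control signal is ordinary background. The observations do not establish a preference for either epithelium, the adhesins involved, attaching-and-effacing lesions or persistent colonisation in living cattle.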